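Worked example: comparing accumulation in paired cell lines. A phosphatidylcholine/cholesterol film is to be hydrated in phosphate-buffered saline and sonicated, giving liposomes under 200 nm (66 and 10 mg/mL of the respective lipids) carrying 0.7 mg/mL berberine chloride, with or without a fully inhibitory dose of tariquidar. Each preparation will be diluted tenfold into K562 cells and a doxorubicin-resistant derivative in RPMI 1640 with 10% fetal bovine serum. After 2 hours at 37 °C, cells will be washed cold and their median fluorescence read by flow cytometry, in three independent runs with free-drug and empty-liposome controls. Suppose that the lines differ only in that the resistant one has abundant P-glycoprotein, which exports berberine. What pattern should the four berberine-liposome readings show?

Let's start with what reaches the cells. After dilution we have 70 µg/mL berberine and 7.6 mg/mL lipid in warm medium with serum. Could that medium aggregate the liposomes or break them apart? Serum proteins do adsorb, and lipoproteins can extract phospholipid and promote leakage. But we have cholesterol-stabilised vesicles, only two hours, and far more lipid than the serum's lipoproteins could readily dismantle. Any change would also be shared by both lines, and released berberine is still a P-glycoprotein substrate. We might shift the overall brightness, but we have little reason to expect a different ranking.

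Next, what else does the lipid do? It could deliver some berberine by endocytosis, or exchange cholesterol with the cell membrane and alter pumping. To erase the difference between the lines, it would have to shield most of the dye from the pump or largely disable an abundant transporter. These are plain, untargeted vesicles, which suspension cells take up rather slowly, and berberine reaching the cytosol remains available for export. We might narrow the gap, but we are unlikely to close it. The lipid also holds tariquidar, though we are given that the dose is fully inhibitory.

Finally, we wash and read. Berberine's fluorescence depends on what it binds, so brightness is only a relative measure of content, but our otherwise identical lines offer the same binding sites. Cold washing slows efflux and removes loose vesicles, while the empty liposomes show us the background from the carrier.

So we expect one low reading and three high, similar ones. K562 should be bright with or without tariquidar, since it has little P-glycoprotein to inhibit. The resistant line should be distinctly dimmer with berberine-only liposomes, and should rise to about the K562 level when tariquidar is included.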